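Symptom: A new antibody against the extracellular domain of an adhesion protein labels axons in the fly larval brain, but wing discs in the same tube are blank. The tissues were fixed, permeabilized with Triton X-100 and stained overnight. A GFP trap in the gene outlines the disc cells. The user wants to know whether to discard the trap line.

Keep the line until you have tried adding antibody before fixative. Stained axons cannot validate a negative in another tissue. Basigin illustrates the danger: fixing first preserves neuronal and neuromuscular staining but can leave the larval epidermis falsely blank.

To test your protein, bathe fresh, unfixed discs in primary for 15 minutes at room temperature, initially at 1:100 in detergent-free saline. Rinse in PBS three times for 3 minutes each, then immediately fix for 18 minutes in 4% paraformaldehyde with gentle shaking. Wash, permeabilize, block, apply secondary, wash again and mount.

Try both staining orders with both Triton and Tween-20, starting Tween at 0.3%. Rat anti-Basigin reportedly needs Tween, although detergent alone does not restore its epidermal signal. Include no-primary discs and hold imaging settings constant.

Support for this remedy is qualitative and comes from one antibody, so it may not transfer. Agreement with the trap argues against antibody-induced clustering. A continued blank remains inconclusive, since live labeling misses intracellular and inaccessible epitopes.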